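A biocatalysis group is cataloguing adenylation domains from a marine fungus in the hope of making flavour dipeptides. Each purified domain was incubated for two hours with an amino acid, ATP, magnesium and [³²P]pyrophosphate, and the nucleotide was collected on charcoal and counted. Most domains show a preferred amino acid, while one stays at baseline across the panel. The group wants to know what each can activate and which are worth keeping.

Begin with the chemistry behind a count:

amino acid + ATP ⇌ aminoacyl-AMP + pyrophosphate

The label starts in pyrophosphate and reaches ATP only by travelling from right to left. Baseline counts therefore fit either an inactive domain or one that works in effectively one direction. Evidence for the latter explanation is limited and indirect, but activity itself can be checked.

1. Keep the clear profiles, since those domains demonstrably reverse.
2. Give the silent domain a forward-only test before discarding it. Hydroxylamine turns adenylate into a hydroxamate, which accumulates. For every panel member, prepare 300 µL containing 75 mM Tris, 150 mM hydroxylamine, 15 mM MgCl₂, 10 mM ATP, 5 mM amino acid and 10 µM enzyme, all at pH 8. Hold at 30 °C for 16 hours.
3. Hydroxamates form coloured iron complexes, so add an equal volume of 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid. Pellet the precipitate and read the liquid at 540 nm.
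4. Colour can also arise without catalysis, so deduct a no-enzyme reading for each substrate. Test substrates that are already hydroxamates by mass spectrometry.
5. Within this domain and assay, compute 100 × net signal / highest net signal. Provisionally choose the top substrate if it clearly exceeds the no-amino-acid control. Endpoints only rank, so separate close contenders by initial rates. If nothing responds here either, consider an absent substrate, misfolding or poor boundaries.
6. Confirm by incubating a construct that includes the cognate phosphopantetheinylated thiolation domain with substrate, ATP and magnesium, then measuring its intact mass. Each attachment removes one water, so n residues add n × (amino acid mass − 18.01 Da). Usually n is one, but some domains attach several when supplies allow. Restrict amino acid and ATP to roughly two equivalents per protein to expose single loading.
7. Compare the assignment with the natural product, if known, allowing that one domain may contribute several residues.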